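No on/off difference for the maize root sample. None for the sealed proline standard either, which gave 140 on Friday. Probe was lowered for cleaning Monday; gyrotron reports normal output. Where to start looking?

Start with the waveguide connection to the probe. With the sealed standard also failing, the likeliest explanation is that the microwave path wasn't restored after Monday's cleaning. The gyrotron can report normal output even when nothing reaches the sample.

With microwaves off, check that the probe is at its original height and rotation, and that the waveguide is seated squarely. Look for a closed shutter, a missing coupling piece, or a protective cap or tape left over the opening. Check for moisture or ice too, and if you find any, warm up and purge with dry nitrogen. Use the proline for every test, with Friday's settings.

If that all looks right, watch for heating when the microwaves come on. The probe sensors may show a small rise, but the bromine-79 T1 of KBr is a better thermometer. No heating points to a delivery problem, so confirm that the on command really enables output, then have whoever maintains the system measure power at the probe end of the line. Good power there suggests a blocked or displaced guide or mirror inside the probe.

Normal heating without enhancement points instead to a mismatch between field and microwave frequency. Compare the absolute proline peak frequencies with Friday's, without rereferencing, and restore the sweep coil setting if it changed. If the field is unchanged, check the gyrotron cavity temperature and voltage against the log. Also confirm that the sample is near 100 K, since a disturbed cold gas connection can leave it warm. An off signal and buildup time matching Friday's would largely rule that out.

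If the fault seems to be inside the probe or gyrotron, call the vendor with these results before adjusting any mirrors. Keep the maize in liquid nitrogen meanwhile, because thawed root tissue can reduce the radical. Once proline is back near 140, mark the probe position for next time and retry the roots.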